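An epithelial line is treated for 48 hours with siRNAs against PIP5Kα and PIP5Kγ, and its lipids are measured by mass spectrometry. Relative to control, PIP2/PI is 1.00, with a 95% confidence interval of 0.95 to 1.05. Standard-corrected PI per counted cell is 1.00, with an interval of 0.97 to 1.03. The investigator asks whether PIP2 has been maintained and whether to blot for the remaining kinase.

A lipid's peak area is the product of cell number, amount per cell, recovery and instrument response. Dividing by its internal standard corrects for the last two, leaving a quantity proportional to cell number times amount per cell.

Dividing corrected PIP2 by corrected PI from the same extract then cancels cell number. Comparing treatment with control gives R = A/B, where R is the fold change in the ratio, A is that in PIP2 per cell, and B is that in PI per cell. Hence A = R × B.

The ratio misleads when B departs from one, as can happen when prolonged double knockdown lowers PI and conceals a matching PIP2 loss. Here B was measured independently and lies between 0.97 and 1.03. Therefore A is 1.00, and even combining the interval limits gives only about 0.92 to 1.08.

The investigator should use PIP2/PI as usual, benefiting from its precision, and report total PIP2 as maintained within those bounds. Blotting the remaining PIP5K isoforms is a reasonable next step in exploring compensation.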